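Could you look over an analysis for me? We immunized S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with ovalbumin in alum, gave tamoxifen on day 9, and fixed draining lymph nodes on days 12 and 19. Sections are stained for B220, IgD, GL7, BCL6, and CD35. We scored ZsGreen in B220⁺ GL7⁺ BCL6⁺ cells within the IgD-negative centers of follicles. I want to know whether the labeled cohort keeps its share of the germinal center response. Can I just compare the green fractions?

Yes, compare them directly. This driver causes trouble when green memory cells are counted as germinal center (GC) products. It also labels activated B cells that become memory without entering a GC, and these can make up about half of labeled memory, even with later tamoxifen. Separating them takes a division-history reporter. Findings on that mixture differ among labs, so check it in your model if you ever extend this work to memory.

Your scored cells, however, express GL7 and BCL6 and sit inside GCs. Their location and phenotype establish their identity, so the usual analysis applies.

1. Outline each GC using IgD exclusion and the CD35 network, with the green channel hidden.
2. Divide the number of green GC B cells by all GC B cells within each outline.
3. Summarize by mouse, and compare days using mice as replicates.

Keep imaging settings and thresholds constant. A stable fraction means the cohort is holding its share, while a decline suggests that unlabeled cells are entering or outgrowing it.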